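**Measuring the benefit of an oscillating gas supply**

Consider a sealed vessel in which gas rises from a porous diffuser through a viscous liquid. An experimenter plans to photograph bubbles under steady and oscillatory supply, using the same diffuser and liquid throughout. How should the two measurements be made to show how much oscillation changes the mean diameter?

Order matters. With imidazolium ionic liquids and 20 µm sintered alumina, steady flow can yield smaller bubbles after oscillation than before, so alternating the modes can conceal half or more of their difference. For other viscous liquids and diffusers this is a risk, and one that is cheap to avoid.

Begin with a clean, dry diffuser and record a stable steady diameter before any oscillation. Then oscillate at the same outlet flow and calculate the reduction from that baseline. Treat any later steady flow as a separate condition, stating how long after switching it was measured.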